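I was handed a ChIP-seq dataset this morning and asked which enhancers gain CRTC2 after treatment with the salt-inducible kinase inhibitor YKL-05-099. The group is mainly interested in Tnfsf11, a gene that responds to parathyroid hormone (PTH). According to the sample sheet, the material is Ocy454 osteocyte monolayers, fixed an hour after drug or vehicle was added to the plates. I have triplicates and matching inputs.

I would normally credit the treated-to-vehicle difference to the drug acting on these cells, which can mislead in animals because the drug may also raise PTH. Evidence for that rise is mixed, so with mice I would check serum over time and compare an unrelated inhibitor.

But these are osteocytes on plates, with no parathyroid cells to supply PTH. I can proceed normally. I will divide treated by vehicle normalized read density at each enhancer, inspect raw counts for tiny denominators, and report gains that hold across replicates.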